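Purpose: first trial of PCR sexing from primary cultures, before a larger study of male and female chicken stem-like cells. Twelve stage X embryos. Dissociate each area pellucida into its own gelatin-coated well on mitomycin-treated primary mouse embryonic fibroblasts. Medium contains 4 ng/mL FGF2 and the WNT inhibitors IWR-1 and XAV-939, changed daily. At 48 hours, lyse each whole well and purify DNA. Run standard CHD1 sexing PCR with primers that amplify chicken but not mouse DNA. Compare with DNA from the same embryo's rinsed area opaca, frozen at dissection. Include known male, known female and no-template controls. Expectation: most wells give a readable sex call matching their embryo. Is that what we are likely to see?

Your result depends first on how much chicken DNA remains at 48 hours. A stage X area pellucida contains on the order of ten thousand cells or more, at about 2.5 pg of DNA each. Even if only a tenth survived dissociation and medium changes, you would have a few nanograms, enough for a standard PCR from a modest elution volume.

The feeders contribute DNA as well as support, and it may outweigh the chicken DNA. Your primers do not amplify it, though, and one well's worth is unlikely to overload the reaction. It should even act as a carrier during purification. Mitomycin crosslinks DNA, but it was applied to the feeders, and traces left after routine washing should not appreciably damage a short chicken target.

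IWR-1 and XAV-939 both inhibit tankyrase, which has roles at telomeres and in mitosis besides WNT signalling. They might therefore slow growth, but there is no plausible route to eliminating the W chromosome throughout a culture in two days. Whether they and FGF2 keep the cells stem-like matters for your larger study, but differentiated cells carry the same CHD1 alleles. Purification removes the medium components and gelatin before PCR.

Maternal material deserves a thought because the hen is ZW and could add a W band to a male sample. However, yolk contains little nuclear DNA relative to thousands of embryonic cells, the area opaca is rinsed, and the cultures receive medium changes. Comparing the two samples would expose contamination of either one, while your known-sex and no-template controls cover the assay itself.

So yes, I expect most wells to give a readable call matching their embryo, with perhaps an occasional weak result from poor attachment. Go ahead as planned.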